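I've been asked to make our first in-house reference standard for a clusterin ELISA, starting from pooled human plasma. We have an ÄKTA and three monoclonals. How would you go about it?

I would immunopurify it, then polish by SEC.

1. Test all three monoclonals for capture and mild elution. Favour near-complete recovery and compare the eluates' ELISA signal per µg, since partial capture may select glycoforms that react differently even at distant epitopes. Couple 10 mg of the best to NHS-activated Sepharose.
2. Load 20 mL of screened plasma (roughly 2 mg clusterin), diluted threefold and filtered.
3. Wash with PBS containing 0.5 M NaCl, then elute with glycine pH 2.8 straight into Tris.
4. Remove IgG on protein G and run Superdex 200, expecting several oligomers.
5. Confirm purity (about 80 kDa, or 40 kDa reduced) and assign concentration by amino acid analysis.
6. Add 1% BSA and freeze single-use aliquots at −80 °C.

Check that it dilutes parallel to plasma in your ELISA, since acid can alter immunoreactivity. If it doesn't, use aliquoted pooled plasma calibrated against a commercial standard.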